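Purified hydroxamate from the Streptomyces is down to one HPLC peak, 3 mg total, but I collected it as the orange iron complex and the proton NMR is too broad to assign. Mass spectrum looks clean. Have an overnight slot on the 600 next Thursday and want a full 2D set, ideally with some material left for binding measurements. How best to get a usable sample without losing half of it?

Strip the iron with 8-hydroxyquinoline and run the NMR on the free ligand. Paramagnetic Fe(III) is causing the broadening, and you can recover the sample afterwards in the form you need for binding measurements.

1. Trial the procedure on about 100 µg this week. Use acid-washed glassware and metal-free water, since the ligand readily picks iron up again.

2. Dissolve the bulk in 1 to 2 mL of water and add a 20 to 30-fold molar excess of 8-hydroxyquinoline in an equal volume of methanol, roughly 15 mg for a complex of 700 Da. Stir overnight at room temperature. It should darken as the iron transfers.

3. Evaporate the methanol and extract with four or five equal volumes of dichloromethane or chloroform, continuing until the washes are colourless. Back-extract the pooled washes with a little water. Keep every layer until you have located the product, as a lipophilic siderophore can follow the reagent.

4. Freeze-dry the combined aqueous layers and check by MS. The singly charged ion should fall by 53 for one iron. Repeat the treatment if orange colour remains, but bear in mind that a small ferric signal can arise in the instrument.

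5. If reagent remains, clean up on a small C18 cartridge. Avoid another HPLC run or drying from TFA, since steel returns iron and acid can cleave hydroxamates.

6. Reserve about 0.5 mg and dissolve the rest in DMSO-d6, using 180 µL in a 3 mm tube or about 280 µL in a matched Shigemi. Get a quick proton spectrum by Tuesday. Around 1.5 to 2 mg should give COSY, TOCSY, HSQC, HMBC and ROESY overnight on a cryoprobe. Give HMBC the most time, and drop ROESY first on a room-temperature probe.

7. Recover the ligand by diluting at least twentyfold with water, loading onto C18 and eluting with methanol.

If the trial recovers poorly, treat the ferric complex with excess gallium nitrate and ascorbate, then desalt on C18. The diamagnetic gallium complex usually gives sharp spectra, but keep a third of your material out of that reaction for binding work.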